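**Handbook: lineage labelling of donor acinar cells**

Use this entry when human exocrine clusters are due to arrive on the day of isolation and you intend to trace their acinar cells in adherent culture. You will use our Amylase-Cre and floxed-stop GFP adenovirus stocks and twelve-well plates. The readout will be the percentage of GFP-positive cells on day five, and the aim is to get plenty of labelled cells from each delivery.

GFP appears when a cell receives both viruses, makes Cre from the Amylase promoter, and excises the reporter's stop cassette. In clusters that go on to warm plates, more cells end up green after a night with virus at 4°C than at the standard 37°C.

1. Add each virus at a multiplicity of infection of 100, the dose for which the benefit is known. Give one well reporter alone to reveal leak.
2. **Refrigerate overnight at 4°C.** This is the step that raises the yield. Whether it delays promoter silencing or improves delivery remains open. Allow the whole night, since three cold hours can do worse than three warm ones if the cells stay in suspension.
3. Wash and seed directly into the plates, because the overnight benefit isn't established for suspension cultures.
4. Culture at 37°C for five days. Without rewarming, hardly any GFP appears.
5. Count, expecting just under a third of cells to be green. A duct-like appearance is normal.
6. Inspect the reporter-only well, as leak would mislead your tracing. Resolve any signal there, and begin tracing once it is dark.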